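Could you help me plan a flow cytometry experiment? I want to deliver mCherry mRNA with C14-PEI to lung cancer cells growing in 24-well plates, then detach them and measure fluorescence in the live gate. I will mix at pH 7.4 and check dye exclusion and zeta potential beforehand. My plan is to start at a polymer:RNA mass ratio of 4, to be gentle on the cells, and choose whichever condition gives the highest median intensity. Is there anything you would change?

What catches my eye is ratio 4 at pH 7.4, with no size measurement. Under those conditions C14-PEI forms micron-sized aggregates, although it encapsulates almost all the RNA and has a zeta potential around +40 mV. That preparation is more toxic and much brighter than one with twice the polymer. Your ranking would favor it, and your live gate would hide the losses. The aggregates are probably to blame, but how they act is still open.

Here is the plan I would follow.

1. Make ratio 8 your main condition. Combine 500 ng mRNA and 4 µg polymer in 100 µL of 10 mM HEPES, pH 7.4. Let it stand for 1 hour at room temperature.

2. Prepare ratios 4 and 16 alongside it, and give every transfected well the same RNA dose.

3. Keep your binding and charge checks, but add diameter, both after complexation and in your medium. Expect roughly 300 nm for freshly complexed ratio 8.

4. Measure viability in parallel wells, since washing and harvesting discard dead cells. Include medium-only, untreated and polymer-only controls. Ratio 8 gives viability above 80%. Finding large particles and poor survival together flags a condition to avoid, without establishing a mechanism.

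5. Report the percentage of positive cells as well as median intensity. Going from 4 to 8 cuts brightness about eightfold or more, while nearly all cells remain positive.

6. If you are obliged to stay at ratio 4, mix at pH 5.4. This restores small particles and viability, but expression is weaker than at ratio 8, so it is the second choice. Don't simply dilute the neutral ratio 4 mixture and treat it as dispersed.

Replace your highest-intensity rule with the lowest ratio that remains dispersed, spares the cells and gives enough signal for your purpose. Plan the main experiment around ratio 8.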